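How can an implant vanish from a section after surviving the knife? Polymer-crosslinked silica aerogel slips off common adhesive slides during staining, possibly through poor contact, leaving a hole that resembles resorption. Histologists should therefore inspect it both before and after staining. More generally, a layer's presence while dry says little about its grip once wet.

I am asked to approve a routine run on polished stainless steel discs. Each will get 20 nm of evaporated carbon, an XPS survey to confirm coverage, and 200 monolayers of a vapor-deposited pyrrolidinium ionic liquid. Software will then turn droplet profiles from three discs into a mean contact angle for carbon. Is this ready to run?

This schedule has the first inspection and lacks the second. The steel stands in for the slide, the carbon for the aerogel, and the ionic liquid for the stain. Any lifting would draw the mean towards the value for steel, and three discs could agree while all being wrong.

I know that imidazolium liquids can dislodge 20 nm of carbon from ITO, exposing it by about 200 monolayers, and by 100 with one triflate. Earlier XPS thus cannot establish what lies beneath a droplet. Steel and this liquid may behave differently, so I will require a pilot at 25, 50, 100 and 200 monolayers, with SEM afterwards against undosed coated and bare discs. Approval will cover only doses at which the carbon between droplets remains unbroken.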